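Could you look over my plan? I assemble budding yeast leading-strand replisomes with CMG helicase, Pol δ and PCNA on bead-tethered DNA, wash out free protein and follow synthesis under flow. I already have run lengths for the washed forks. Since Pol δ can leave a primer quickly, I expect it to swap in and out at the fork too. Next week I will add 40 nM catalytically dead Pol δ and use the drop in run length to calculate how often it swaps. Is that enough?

Your runs might get longer. A helicase can retain a polymerase that is short-lived alone, and dead polymerase may stabilize the helicase without evicting anything. Compare uninterrupted runs with no addition, 40 nM active enzyme and 40 nM dead enzyme that also lacks exonuclease activity. Shorter runs with dead than active enzyme suggest exchange, while equal lengthening suggests stabilization. Then follow bulk synthesis with saturating mutant. If products grow normally and stop near your washed forks' total length, counted across pauses, the mutant probably enters only after the resident has left.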